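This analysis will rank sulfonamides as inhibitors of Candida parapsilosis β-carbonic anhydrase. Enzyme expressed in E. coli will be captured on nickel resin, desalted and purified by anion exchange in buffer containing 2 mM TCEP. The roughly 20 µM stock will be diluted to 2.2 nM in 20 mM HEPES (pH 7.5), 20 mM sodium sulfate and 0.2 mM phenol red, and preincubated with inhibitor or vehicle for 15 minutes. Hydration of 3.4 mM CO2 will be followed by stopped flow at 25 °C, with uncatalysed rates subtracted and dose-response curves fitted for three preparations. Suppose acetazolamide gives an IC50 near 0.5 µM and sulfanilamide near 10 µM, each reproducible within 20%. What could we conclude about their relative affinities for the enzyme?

Let's put the concentrations side by side. Going from 20 µM to 2.2 nM dilutes the stock about 9,000-fold, so 2 mM TCEP becomes roughly 0.2 µM. That still exceeds the enzyme, but TCEP binds zinc weakly and cannot plausibly compete with a buried cysteine-histidine site at that level. In the stock, it should mainly keep those cysteines reduced. Even if some enzyme were inactive, we would lose rate without appreciably moving either IC50.

Could inhibitor run out or fail to equilibrate? The lower IC50, 500 nM, is over 200 times the enzyme concentration, so depletion is negligible. Even a modest assumed association rate of 10,000 per molar per second gives equilibration on a timescale of roughly three minutes or less, comfortably within our 15.

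Then we have the substrate. CO2 exceeds enzyme about a millionfold, and at most 3.4 mM protons meet roughly 10 mM basic HEPES, so initial rates are measured near the starting pH. Uncatalysed hydration, roughly 0.04 per second, is appreciable but subtracted, and the reproducible curves indicate enough catalytic signal. Competition from CO2 could raise IC50 above Ki, but for two sulfonamides binding the same zinc site, that factor should be shared and cancel in the ratio.

We can conclude that acetazolamide has about 20-fold higher apparent affinity than sulfanilamide at pH 7.5 and 25 °C, equivalent to roughly 7 kJ/mol in binding free energy. Opposing 20% errors would still leave a 13-fold to 30-fold difference. We should report 0.5 and 10 µM as IC50 values, since absolute Ki values require the Km and an inhibition model.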